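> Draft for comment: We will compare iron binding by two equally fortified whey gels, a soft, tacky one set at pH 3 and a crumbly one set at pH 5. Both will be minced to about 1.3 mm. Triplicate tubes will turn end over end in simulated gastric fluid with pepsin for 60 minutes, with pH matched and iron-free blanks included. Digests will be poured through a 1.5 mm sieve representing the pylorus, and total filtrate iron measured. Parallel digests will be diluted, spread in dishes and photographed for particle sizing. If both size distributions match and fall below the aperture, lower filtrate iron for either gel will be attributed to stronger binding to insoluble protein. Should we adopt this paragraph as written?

The last sentence of the draft needs filtrate iron to reflect binding, so it helps to follow the iron through the sieve. Separating bound from free iron normally relies on a barrier that holds back the solids and passes the liquid. Here the aperture is 1.5 mm and the particles start at about 1.3 mm. If they pass as intended, they carry their bound iron with them, and a total iron assay counts it along with the dissolved iron. Even very strong binding would then leave the result unchanged.

What could make one filtrate lower? Different starting iron is excluded by equal fortification, background contamination is covered by the blanks, and matching the digest pH removes the obvious solubility difference. Unequal breakdown into individual particles should show in the photographs.

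The photographs, however, describe particles after dilution and spreading, while the sieve receives an undiluted digest that has been tumbling for an hour. Size predicts passage only when particles travel separately. That is plausible for the crumbly gel, but the soft, tacky one may gather into clumps, stick to the tube or coat the mesh. Dilution and spreading could break up those clumps, giving matching size distributions even though one gel was largely held back. Pepsin might remove the tackiness, so this is a risk and not a certainty, but it would produce exactly the lower filtrate iron you plan to call stronger binding. Softness could also work the other way by letting pieces deform through the mesh.

I would not adopt the paragraph as written, and I am confident of that because the measurement fails to isolate binding whether or not clumping occurs. Centrifuge the whole unsieved digest, measure iron in the clarified supernatant and washed pellet, and check that these and the washes account for the iron added. Report pellet iron relative to pellet protein, so that slower digestion is not mistaken for tighter binding, and describe it as iron associated with the insoluble fraction. Any sieve result should be reported only as physical passage through the model pylorus.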